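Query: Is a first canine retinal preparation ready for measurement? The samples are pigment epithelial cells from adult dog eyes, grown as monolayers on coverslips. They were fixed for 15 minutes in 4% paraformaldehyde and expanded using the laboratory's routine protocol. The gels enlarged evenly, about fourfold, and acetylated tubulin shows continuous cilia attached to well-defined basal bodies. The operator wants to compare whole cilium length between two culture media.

Rejecting these gels as underfixed dog retina would discard usable samples. That concern applies when canine photoreceptor outer segments are imaged. Their membrane stacks can be badly damaged after brief fixation while tubulin looks sound, which is why such eyecups receive 3 hours of 4% paraformaldehyde and a further 24 hours of 2%.

Cultured pigment epithelial cells do not form outer segments. Here, tubulin reveals the very structure being measured, so the continuous cilia can be taken at face value.

Action: Keep the routine fixation for both media and proceed. Obtain each gel's expansion factor by dividing its diameter after swelling by its diameter before. Trace each complete cilium in three dimensions, from the distal end of the basal body to the tip, and divide its length by that factor. Exclude cilia that leave the image stack, and compare media using independent cultures as replicates.

There is no need for rhodopsin or cone arrestin controls. Day-long fixation would also introduce uncertainty, because cultured cells may not tolerate it as well as eyecups do.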